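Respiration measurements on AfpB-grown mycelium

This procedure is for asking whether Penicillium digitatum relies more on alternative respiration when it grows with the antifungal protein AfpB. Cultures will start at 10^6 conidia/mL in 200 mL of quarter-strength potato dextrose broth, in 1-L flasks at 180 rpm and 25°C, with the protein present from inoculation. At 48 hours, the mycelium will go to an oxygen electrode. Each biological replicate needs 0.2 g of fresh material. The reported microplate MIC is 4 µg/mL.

1. Do not take a quarter or an eighth of the plate MIC as your sublethal dose. In at least one P. digitatum strain grown this way, even 0.25 µg/mL, a sixteenth of the MIC, allows no measurable growth by 48 hours. There would be nothing to put in the electrode chamber.

2. For the strain known to behave this way, add 0.03 µg/mL at inoculation, which is 6 µg per flask. This is only about MIC/130, yet it lowers biomass by roughly 95%.

3. If your strain differs, check it before scaling up, because it may or may not share this sensitivity. With one protein batch and one spore suspension, run a plate MIC beside four flasks under the final conditions: untreated, MIC/4, MIC/32 and MIC/256. Weigh the mycelium at 48 hours. If MIC/4 yields enough, work near it. If it yields too little and the control grows normally, first try replicated twofold dilutions downward from the lowest dose that gave too little, until the harvest is usable.

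4. Calculate flask numbers from the treated yield. At the 0.03 µg/mL dose, expect about 0.05 g of fresh mycelium per flask. A 0.2 g replicate therefore takes four flasks, and a fifth covers handling losses.

5. Harvest treated and untreated cultures at 48 hours, and express oxygen consumption per unit of biomass. Otherwise the difference in the amount of fungus will swamp the comparison.

6. Describe any change as a property of cultures grown with AfpB. This design cannot separate direct action on respiration from the effects of stunting. For the immediate response, grow mycelium for 48 hours and then give it 1 µg/mL for 1 or 3 hours, which answers a different question.

7. For continuous exposure of the characterized strain, book five flasks at 0.03 µg/mL and an untreated control for each replicate.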